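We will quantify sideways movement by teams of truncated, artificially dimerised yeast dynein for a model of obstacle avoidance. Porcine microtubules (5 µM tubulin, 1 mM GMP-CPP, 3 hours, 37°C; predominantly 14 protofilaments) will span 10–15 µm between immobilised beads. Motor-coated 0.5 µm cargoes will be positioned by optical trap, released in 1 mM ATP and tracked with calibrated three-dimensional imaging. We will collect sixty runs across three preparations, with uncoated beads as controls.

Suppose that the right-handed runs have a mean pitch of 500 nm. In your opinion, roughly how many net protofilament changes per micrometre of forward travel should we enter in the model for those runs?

In a 14-protofilament microtubule, the protofilaments wind around the axis in a shallow left-handed helix with a pitch of roughly 6.4 µm. A motor that never changed track would therefore rotate about 0.16 turns per micrometre, equivalent to about two protofilaments. A 500 nm pitch means two full turns per micrometre, or 28 protofilaments. The lattice twist is only about 8% of this and runs the opposite way, so it cannot be producing these spirals. Right-handed runs simply cross about two extra protofilaments to offset it.

Enter roughly 30 net protofilament changes per micrometre, or about one every 33 nm of forward travel.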